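**Comparing variant heat stability with and without Ficoll**

A missense variant of a purified, metastable protein such as a serpin can match wild type when heated in dilute buffer yet be less heat-stable in 30% Ficoll. Testing in buffer alone misses that difference and may lead you to dismiss the variant. Stability and aggregation depend on the medium, so matching curves in buffer cannot prove equal behaviour in cells.

One possible explanation is that Ficoll mimics intracellular crowding, which favours protein association. Alternatively, Ficoll or trace oxidants in it may promote cross-linking when the substitution adds a cysteine.

To look for a hidden difference, prepare variant and wild type at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol, with and without 30% Ficoll. Heat for two hours at a range of temperatures, then spin at 10,000 × g for 20 minutes. Measure the antigen remaining in solution by ELISA, relative to matched samples kept at 4 °C. Including Ficoll doubles the number of samples. Because it slows sedimentation and may affect the ELISA, try equalising its concentration before spinning.

The effect is known for yeast-expressed Arg378Cys C1-inhibitor. It shouldn't be assumed for substitutions that add no cysteine or for other crowders, and whether the gap matters inside cells isn't established. With a similar aggregation-prone protein, include Ficoll by default when cellular or clinical evidence suggests a defect, since the extra samples cost little compared with wrongly dismissing a variant.

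If a gap appears only in Ficoll, confirm it by another method, such as native PAGE. Before attributing it to crowding, repeat with dextran and sucrose, and look for cross-linking on a non-reducing gel. A gap in dextran but not sucrose supports crowding. One confined to Ficoll or shared with sucrose points to a solute effect.

Buffer alone is right when the question is storage or handling stability in that buffer, or when the variant is already clearly less stable there and you only need to show that a defect exists. Otherwise, let the paired comparison decide. If Ficoll reveals a gap, keep both conditions. If the proteins match in both media, do not call the variant harmless: keep buffer for routine work and pursue the suspected defect with activity and secretion assays at 37 °C.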